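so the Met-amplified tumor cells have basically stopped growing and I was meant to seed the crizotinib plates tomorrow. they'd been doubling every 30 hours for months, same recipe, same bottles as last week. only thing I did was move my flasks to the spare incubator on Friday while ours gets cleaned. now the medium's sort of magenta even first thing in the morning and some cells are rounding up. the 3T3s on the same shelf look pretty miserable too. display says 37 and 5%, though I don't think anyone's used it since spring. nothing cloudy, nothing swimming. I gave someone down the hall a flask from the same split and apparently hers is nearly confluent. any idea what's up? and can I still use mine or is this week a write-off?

The spare incubator is almost certainly low on CO2, whatever the display says. Magenta medium means it has gone alkaline, and the miserable 3T3s and your colleague's healthy flask both point to that incubator. Most likely the sensor has drifted, or the gas is off, empty or disconnected. A dry water pan or wrong temperature could be adding to it.

The week is probably fine, but I wouldn't use your flasks tomorrow, because pH stress and stalled growth will distort the crizotinib response.

1. Ask for some of your colleague's cells now, before she splits or uses them. If they're still subconfluent tomorrow, seed from those. If they'll be packed by then, split 1:2 today. A nearly confluent T75 usually covers several 96-well plates.

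2. Give your cells fresh, warm medium and move them to an incubator that's known to work, ideally hers, and arrange space there for the assay plates. Move the 3T3s too, and check that caps are vented or loosened.

3. Test the spare with an independent CO2 analyzer. Failing that, put a dish of cell-free medium in each incubator overnight. If only the spare's turns magenta, that confirms it.

4. Check the cylinder, regulator, line and water pan, and leave a thermometer in a beaker of water on the shelf. If gas is reaching the incubator, have the sensor recalibrated. Put a note on the door meanwhile.

Your own cells may well recover if most are still attached. Give them a passage or two and use them once they're back to doubling in about 30 hours. If they keep detaching or haven't picked up in three or four days, replace them from her flask or a frozen vial.

If she can spare only a few cells, expand those and seed two or three days late. Either way, read an extra untreated plate on the day you add drug, so you can confirm that the controls grew normally during the assay.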